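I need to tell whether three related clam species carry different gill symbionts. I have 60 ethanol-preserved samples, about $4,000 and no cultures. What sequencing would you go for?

I'd use 16S rRNA amplicon sequencing on all 60, then shotgun metagenomics on a few. Amplicons show whether the symbionts differ consistently, while metagenomes separate strains with near-identical 16S.

1. Dissect gill with sterile tools, let the ethanol evaporate, and extract about 20 mg with a tissue kit such as DNeasy. Include two or three blanks and a mock community, and mix species across batches.
2. Sequence V4 with the updated 515F/806R primers, 2x250, aiming for 20,000 to 50,000 reads each. Allow roughly $1,500 to $2,000 including extraction, but get quotes.
3. Call ASVs with DADA2, remove host and organelle reads, and compare species by PERMANOVA, accounting for collection site. If Endozoicomonas is abundant, check its ASVs against the individual 16S copies in complete genomes, since one strain can carry divergent copies that look like separate symbionts.
4. Spend the remainder on three metagenomes per species at about 5 to 10 Gb each, and compare symbiont genomes by average nucleotide identity.

If these are lucinids or vesicomyids, which usually have one dominant symbiont, direct Sanger sequencing of near-full-length 16S is a cheaper screen, leaving more for metagenomes. If the gills hold mixed communities, host DNA may swamp shotgun data, and PacBio full-length 16S is the better buy.

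Barcode the clams with COI from the same extracts, since related species are easily confused. Compare species from shared sites where possible, because otherwise a host difference could just be geography.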